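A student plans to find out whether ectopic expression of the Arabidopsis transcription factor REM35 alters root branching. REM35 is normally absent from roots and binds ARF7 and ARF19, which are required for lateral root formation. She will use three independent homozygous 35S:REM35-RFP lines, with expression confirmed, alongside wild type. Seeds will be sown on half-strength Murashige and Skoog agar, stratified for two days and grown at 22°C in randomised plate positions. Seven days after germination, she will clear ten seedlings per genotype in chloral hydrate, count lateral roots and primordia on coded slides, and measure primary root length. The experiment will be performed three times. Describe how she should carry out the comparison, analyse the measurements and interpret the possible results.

Three independent lines guard against insertion-site effects, while randomised positions and coded slides limit bias. Might any overexpressed, tagged REM protein disturb branching? Possibly, but that bears on specificity and mechanism. She is asking whether ectopic REM35 alters branching, and the answer holds whether or not its relatives do the same.

She should count emerged lateral roots and primordia separately along each primary root, then divide each count and their total by root length, because shorter roots carry fewer branches. She should compare each line with wild type in a model with experiment as a block, allowing for shared plates, and report differences with confidence intervals and Dunnett's correction.

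Lower total density indicates reduced initiation, and higher density indicates increased branching. Unchanged total density with fewer emerged roots indicates delayed emergence. Fewer branches at unchanged density reflect a shorter root, and a change in just one line suggests an insertion or expression-level effect.

A consistent density change across lines and experiments shows that ectopic REM35 alters root branching, compatible with an effect on ARF7 and ARF19. No change means no detectable effect at seven days.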